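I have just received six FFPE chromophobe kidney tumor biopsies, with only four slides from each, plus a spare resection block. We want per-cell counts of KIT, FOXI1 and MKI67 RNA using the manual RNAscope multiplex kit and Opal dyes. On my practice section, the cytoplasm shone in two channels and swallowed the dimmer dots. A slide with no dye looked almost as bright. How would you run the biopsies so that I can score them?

I would add an alkaline peroxide photobleach, placed after AMP3 and before HRP-C1. Getting that position right is the most important part of the plan.

It may seem safer to clear the glow during pretreatment, before there are any probes to harm. However, that weakens staining, most likely because alkali attacks the RNA you still need to hybridize. You would risk scoring expressing cells as negative. Waiting until the end could destroy your dyes. Between amplification and detection, the trees are sturdy enough to give countable dots, and the vulnerable reagents have yet to go on.

Start with the resection block. Cut adjacent sections for PPIB and dapB, and take each probe through the following procedure with and without the bleach.

1. Do your usual pretreatment, including the kit's own peroxide block, target retrieval and protease.
2. Hybridize the probes and apply the three AMP reagents in order, washing as usual.
3. Just before use, combine 15 mL of 30% hydrogen peroxide and 2.4 mL of 1 M sodium hydroxide with PBS to make 100 mL. This gives 4.5% and 24 mM.
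4. Give the slides a quick PBS rinse, then lay them in the solution in a clear dish on a white lightbox for 30 minutes.
5. Rinse them thoroughly in sterile deionized water and then wash buffer to protect the HRP from leftover bleach.
6. Apply HRP-C1, its Opal dye and HRP blocker, and repeat for C2 and C3.
7. Do any antibody staining, then add DAPI and mount.

Photograph the controls with the same settings. You want dimmer cytoplasm, comparable PPIB dots per cell and virtually nothing with dapB. If PPIB suffers, cut the bleaching time but keep its position. Leave the bleach out wherever dots are already distinct.

Please do this check before touching the biopsies. The evidence is thin and comes from automated staining, although your manual kit shares the amplification scheme and should behave similarly.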